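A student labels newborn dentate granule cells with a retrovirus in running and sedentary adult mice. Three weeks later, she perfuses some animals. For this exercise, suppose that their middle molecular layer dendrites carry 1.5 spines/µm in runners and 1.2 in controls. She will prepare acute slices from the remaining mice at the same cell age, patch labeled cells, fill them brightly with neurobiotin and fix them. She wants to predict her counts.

**1. What densities should she expect?**

She should multiply each baseline by 0.56, predicting about 0.84 spines/µm in runners and 0.67 in controls. This factor is tentative: sampling uncertainty spans roughly 0.4 to 0.75, and protocol differences add more. She can replace it by dividing mean filled density by mean perfused density in a pilot with consistent timing and fixation.

**2. Shouldn't bright dye and slicing raise the counts?**

Bright dye reveals thin spines only if they are still present, and the spine gains known from CA1 slices involve unpatched neurons of another type. Immature granule cells may instead retract new spines during slicing or filling, although that mechanism is unproven. To locate a loss, she can image comparably bright unpatched cells in the same slices. A deficit there implicates slicing or fixation, and a further deficit in filled cells implicates patching or filling.

**3. Which measure of the running effect should carry over?**

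The ratio should stay near 1.25, because both groups appear to lose a similar fraction. The difference would shrink from 0.30 to about 0.17 spines/µm. She should power for that smaller difference, check the ratio in each preparation and never pool their densities.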